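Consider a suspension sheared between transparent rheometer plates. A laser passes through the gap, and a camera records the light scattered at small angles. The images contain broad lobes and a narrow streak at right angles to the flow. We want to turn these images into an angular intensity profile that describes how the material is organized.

An elongated object scatters mainly perpendicular to its length, whether it is a sample domain or a mark on glass. Crossed polarizers need not extinguish either contribution. For weak scattering, approximately,

I(q, φ) = S(q, φ) + A(q, φ, α),

where S comes from the sample, A comes from the apparatus, φ is azimuth and α is the lower plate's angle. Here q = (4π/λ)sin(θ/2), for wavelength λ and scattering angle θ.

One image cannot separate these terms. Removing the sample sets S to zero, so blanks at unchanged optical settings reveal A.

However, subtracting a blank taken at α₀ leaves S + A(α) − A(α₀). If that blank happened to cross clean glass, the whole artifact survives. We must therefore record blanks at several plate angles, preferably rotating each plate.

If they show streaks, clean and remeasure. Wherever streaks remain, S cannot be recovered reliably, so treat those sectors as missing in every compared image. Average the remaining pixels over a fixed q band at each φ.

Conversely, a streak absent from all blanks, surviving cleaning and reloading, and tracking deformation reproducibly can reasonably be assigned to S.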